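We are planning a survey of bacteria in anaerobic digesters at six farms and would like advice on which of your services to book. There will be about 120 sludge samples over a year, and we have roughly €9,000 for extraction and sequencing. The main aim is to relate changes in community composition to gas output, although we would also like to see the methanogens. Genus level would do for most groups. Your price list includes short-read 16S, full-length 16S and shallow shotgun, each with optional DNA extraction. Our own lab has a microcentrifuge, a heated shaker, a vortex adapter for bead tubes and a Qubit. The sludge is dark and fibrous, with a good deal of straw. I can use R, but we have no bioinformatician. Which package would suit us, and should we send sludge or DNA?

Book short-read 16S with extraction and send sludge, provided the quote fits your €75 per sample. Genus tables are manageable in R, whereas shotgun mainly pays off for gene content and full-length 16S for species.

1. Request V4 with updated 515F/806R primers, which cover most methanogens, at about 50,000 reads per sample. Classify against MiDAS.
2. Mix sludge well, freeze duplicate aliquots promptly and ship on dry ice. Record gas output, feed, temperature and pH each time.
3. Pilot one sample per farm with a blank and mock, adding archaeal primers if methanogen reads are scarce.

If extraction breaks the budget, your equipment is sufficient. Use PowerSoil Pro on 250 mg, vortex for 10 to 20 minutes, and check diluted DNA for PCR inhibition through us. Keep one method throughout.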